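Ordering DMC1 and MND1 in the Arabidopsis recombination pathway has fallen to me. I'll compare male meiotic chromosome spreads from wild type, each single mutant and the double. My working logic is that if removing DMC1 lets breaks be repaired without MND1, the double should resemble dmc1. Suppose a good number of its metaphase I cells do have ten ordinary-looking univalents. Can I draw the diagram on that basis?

Not yet, because the resemblance has to last through sister separation. A large minority of mnd1 dmc1 male meiocytes pass for dmc1 in meiosis I, but almost every one is fragmented in the second division. I'd be drawing a bypass that the chromosomes don't support.

I'll compare all four genotypes at anaphase II, scoring fragments and chromatid links and disregarding uneven numbers of whole chromosomes. If the double is nearly always fragmented while dmc1 stays intact, my diagram will show that losing DMC1 softens the first-division phenotype and leaves repair defective.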